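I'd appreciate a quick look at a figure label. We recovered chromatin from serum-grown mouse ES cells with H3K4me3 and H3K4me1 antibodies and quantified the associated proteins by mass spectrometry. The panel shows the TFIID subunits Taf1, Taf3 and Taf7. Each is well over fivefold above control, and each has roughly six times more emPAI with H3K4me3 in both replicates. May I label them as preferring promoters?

These scores arise when an antibody collects marked fragments together with whatever proteins occupy them. That can mislead for Polycomb proteins, which spread around repressed promoters carrying little of either mark and so produce near ties or false enhancer calls. Your panel contains only TFIID subunits, which concentrate at active promoters rich in H3K4me3, so that cause is absent. Apply the ordinary rule of assigning each protein by its higher score. Average the replicates, print the H3K4me3/H3K4me1 ratios on the figure, and label all three as preferring promoters.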